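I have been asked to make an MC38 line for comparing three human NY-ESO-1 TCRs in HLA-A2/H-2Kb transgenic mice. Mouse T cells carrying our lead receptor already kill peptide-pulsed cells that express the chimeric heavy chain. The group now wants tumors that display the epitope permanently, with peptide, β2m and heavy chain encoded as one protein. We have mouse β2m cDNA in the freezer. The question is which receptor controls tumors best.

Killing data like ours arise when added peptide loads onto an untethered heavy chain. They validate the receptor, but tell me nothing about a fusion protein.

My instinct would be mouse β2m plus Y84A or a Y84C disulfide trap. In this chimera, either combination can leave good T cells completely unresponsive, and I could end up blaming all three receptors.

So I will join the human β2m leader, epitope, a cysteine-free 15-residue glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the membrane-anchored chimeric heavy chain. I will keep Y84 and introduce H74L, using mature numbering. This is the best-supported start, although the evidence is narrow and it is unknown which change restores recognition.

I also need an irrelevant-epitope twin. After staining both lines for human β2m, I will measure killing and cytokines, including undiluted supernatant. A nearly nonbinding TCR will show whether abundant antigen flatters weak receptors. If recognition fails, I will vary β2m species and groove substitutions separately. Before any treatment experiment, I will compare engineered and parental tumor growth in the transgenics.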